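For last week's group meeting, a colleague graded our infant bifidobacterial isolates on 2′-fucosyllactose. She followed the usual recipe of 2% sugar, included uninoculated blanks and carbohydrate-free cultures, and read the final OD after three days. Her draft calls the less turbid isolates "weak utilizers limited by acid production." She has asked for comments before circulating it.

The grades are premature. Yield can decline at higher sugar concentrations, so 2% may show little more than half of an isolate's best growth. She should test 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% under otherwise identical conditions, confirm each peak independently, and regrade on that value with its concentration stated. The acid claim should also wait, since a simple acid limit would give level yields as sugar increases. The decline is not known to be widespread, but this series will show whether it affects her isolates.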